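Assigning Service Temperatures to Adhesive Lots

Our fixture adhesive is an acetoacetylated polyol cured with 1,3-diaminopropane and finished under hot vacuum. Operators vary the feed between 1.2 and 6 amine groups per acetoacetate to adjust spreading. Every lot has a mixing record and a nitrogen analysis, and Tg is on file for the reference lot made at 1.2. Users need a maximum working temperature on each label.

Copying the reference rating would probably overrate the amine-rich lots. Singly bound diaminopropane apparently closes onto its own enamine, leaving six-membered aminals that survive stripping and link no chains.

1. Rate every lot mixed above 1.2 from its own measured transition onset, because Tg falls beyond a peak near stoichiometry and transitions can be broad.
2. Check swelling or rubbery modulus, because normal nitrogen content cannot establish crosslinking and the mechanism remains tentative.
3. Mix future lots at 1.0–1.2, or qualify a longer diamine, whose Tg should plateau with excess.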